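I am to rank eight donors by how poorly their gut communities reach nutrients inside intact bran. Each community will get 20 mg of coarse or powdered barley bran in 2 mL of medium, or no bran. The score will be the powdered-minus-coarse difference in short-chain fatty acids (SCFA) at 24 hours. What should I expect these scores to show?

The score assigns one meaning to a material that does several things, and its only reference is having none of it. Effects that any similar material would produce then get read as specific. In marrow cultures, mast cells bind even irrelevant antibodies, and a control with the antibodies left out lets that binding masquerade as cell identity.

For me, the generic property is being a particle. I expect mostly positive scores, but a community that responds to fine solids could be wrongly labelled as poor at penetrating bran. Inert particles can give a modest SCFA increase that grows as they get finer, even after 24 hours in 5% glucose. Other labs have had mixed results, and I don't know whether it would reorder my donors.

To find out, I will give every community washed beads of both sizes, at several masses from 0 to 500 mg, all with 5% glucose. I will set each donor's bead gap beside its bran gap, at similar surface area, before interpreting the ranking.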